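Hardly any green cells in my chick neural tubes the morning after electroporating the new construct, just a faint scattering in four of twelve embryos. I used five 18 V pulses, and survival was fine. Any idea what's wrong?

My first suspect is dilute or leaking DNA, since your settings are standard. Next time, co-electroporate a proven red reporter at 0.5 µg/µL. Weak red points to the first two causes, while strong red with little green points to the third.

1. There may be too little DNA. Use 1 to 2 µg/µL with Fast Green, fill the lumen and pulse immediately.
2. Current may be poor. Clean the electrodes, set them 4 mm apart, wet with saline and look for bubbles with 50 ms pulses. Try 22 to 25 V if needed.
3. The construct may express weakly. CMV and IRES reporters can be dim, so verify the sequence and consider moving to CAG.

Stain your existing embryos with anti-GFP before discarding them, as it often reveals many more cells.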